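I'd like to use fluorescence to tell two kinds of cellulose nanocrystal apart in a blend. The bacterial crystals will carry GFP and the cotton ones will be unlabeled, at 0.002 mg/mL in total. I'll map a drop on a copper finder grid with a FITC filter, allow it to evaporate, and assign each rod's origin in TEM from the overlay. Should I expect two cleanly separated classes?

TEM can't see the green signal, so location alone carries each identity across, and you are removing the water midway. Particles that aren't fastened down ride along with a dwindling drop and end up crowded together, away from where they were recorded.

I would expect muddled classes. Bacterial crystals will land in dark areas and be called cotton, and mixed clumps may suggest an association that never existed in the blend.

You can prevent this drift by depositing them in 1% gelatin, where labeled crystals stay apart, fluoresce well and remain visible to TEM. Add an equal mass of 2% gelatin, heat at 45 °C for 15 minutes, and cool. Blot a 5 µL drop after 2 minutes, map promptly, and avoid rewetting once dry. Run a labeled-only grid this way first, to confirm that patterns match and learn how many labeled rods go undetected.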